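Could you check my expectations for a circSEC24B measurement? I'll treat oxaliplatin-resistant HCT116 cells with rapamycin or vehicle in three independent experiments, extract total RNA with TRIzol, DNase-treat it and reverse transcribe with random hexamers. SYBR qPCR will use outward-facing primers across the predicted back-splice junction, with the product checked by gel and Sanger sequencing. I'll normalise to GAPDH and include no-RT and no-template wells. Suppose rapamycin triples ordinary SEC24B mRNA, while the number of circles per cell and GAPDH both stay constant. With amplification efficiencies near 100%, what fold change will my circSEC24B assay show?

Following the RNA through, TRIzol recovers both circles and linear transcripts, DNase removes genomic templates, and random hexamers copy both RNA forms. Your treated cDNA therefore contains three times as much linear SEC24B and the same amount of circle-derived material. Reverse transcriptase can travel around a circle more than once, but that factor should be similar in both groups and cancel. In the PCR, the extra linear cDNA gets left behind, because your primers point away from each other on it and cannot amplify it exponentially.

The route by which linear RNA could contribute is by acquiring the same junction, through trans-splicing, exon duplication or template switching during reverse transcription. If a fraction f of the vehicle signal came from such templates and tripled with the mRNA, the fold change would be 1 + 2f. A 5% contribution would give 1.1, and reaching 1.5 would require a quarter of the baseline signal. Template switching is usually rare and tends to join short repeated sequences, so a single band with a clean sequence at the exact splice sites argues against it. Sequencing cannot exclude trans-splicing or duplication, but both are uncommon, and nothing here suggests either. RNase R resistance would support circularity if you need to establish that separately.

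You should see a fold change of about 1. The junction Ct and GAPDH Ct will both stay unchanged, giving a ΔΔCt near zero. An assay specific for linear SEC24B would come up about 1.6 cycles earlier, so the circle-to-linear ratio would fall to one third without any loss of circles.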